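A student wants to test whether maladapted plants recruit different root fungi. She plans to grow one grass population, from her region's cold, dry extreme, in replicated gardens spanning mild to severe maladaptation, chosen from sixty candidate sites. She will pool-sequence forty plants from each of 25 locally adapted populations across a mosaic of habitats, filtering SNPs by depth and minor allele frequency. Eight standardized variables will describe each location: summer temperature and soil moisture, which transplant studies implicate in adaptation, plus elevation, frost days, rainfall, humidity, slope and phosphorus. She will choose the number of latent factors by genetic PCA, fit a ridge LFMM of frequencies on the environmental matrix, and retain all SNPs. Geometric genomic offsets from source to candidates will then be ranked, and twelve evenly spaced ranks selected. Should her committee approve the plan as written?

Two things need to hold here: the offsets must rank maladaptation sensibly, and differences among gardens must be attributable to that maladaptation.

Can 25 populations support eight jointly fitted effects per SNP, plus latent factors? Elevation and frost probably track temperature, while rainfall and humidity track soil moisture. The model will struggle to divide effects among them, and because the offset squares predicted changes, those errors accumulate. Mild sites could rank as severe.

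None of her safeguards would reveal this. SNP filters remove unreliable frequencies, latent factors address ancestry, and standardization equalizes units, but all leave the predictors correlated. Replicating a garden only measures a misranked site more precisely, and twelve ranks can be evenly spaced however wrong their order.

The committee should request two changes. She should fit and rank using only summer temperature and soil moisture, which have transplant support, accepting that a weaker driver might be missed. To address attribution, she should also grow a locally matched population in each garden, so that fungi are compared in the same soil.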